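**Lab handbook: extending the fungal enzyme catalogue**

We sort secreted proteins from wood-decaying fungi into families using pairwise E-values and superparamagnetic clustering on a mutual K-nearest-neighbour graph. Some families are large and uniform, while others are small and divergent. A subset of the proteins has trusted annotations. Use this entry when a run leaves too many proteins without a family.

1. Avoid replacing the catalogue with one large-K run. Established families gain links too, and can contribute more new errors than the added proteins do.
2. Keep pairs with E ≤ 0.1 and set d = −1/log10(E), so stronger matches lie closer.
3. Begin at K=2 and heat from near zero until everything melts, because families appear at different temperatures.
4. Freeze every leaf, meaning a cluster that melts without yielding two or more subclusters of at least three members. This is the step that protects good assignments from later links. Inspect the leaves, since mistakes also persist.
5. Substitute for each leaf its member with the lowest summed distance to the rest, so distant relatives have something to join.
6. Cluster representatives and unassigned proteins at K=6, 20, 64 and all neighbours, freezing each time. Score representatives by their first assignment, and stop when additions become unreliable.
7. Compare with fixed-K runs, scoring shared, gained and lost proteins separately. Evidence about which group supplies the errors is thin, so verify it locally.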